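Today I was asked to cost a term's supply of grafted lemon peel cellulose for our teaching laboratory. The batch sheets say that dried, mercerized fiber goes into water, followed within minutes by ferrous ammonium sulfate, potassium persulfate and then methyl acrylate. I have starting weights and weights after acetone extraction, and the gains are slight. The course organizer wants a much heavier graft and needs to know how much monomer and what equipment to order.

The usual approach would be to scale up the monomer order from these yields and budget for a nitrogen line, but that assumes the fiber was ready to react. Ours went in dry. Its pores had probably closed, and that alone can all but stop grafting despite mercerization. I could end up paying for gas we do not need and monomer that never attaches.

I need a yield from swollen fiber before I price anything.

First, I will stir 0.5 g of dry fiber gently in 100 mL of room-temperature water for 24 hours. Replicate soaked portions will run beside unsoaked ones, since the evidence behind this is thin. I will extend the soak until the gain plateaus. Whether less than a day will do is unknown.

Second, I will keep the fiber in its soaking water, under air, in a flask with a condenser in the hood. At 40 °C I will add equimolar iron salt and persulfate and stir for 10–15 minutes. The dose needs finding by trial, starting at a few millimolar.

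Third, I will slowly add distilled monomer to 0.24 mol/L and allow two hours at 55–65 °C.

Fourth, I will wash with water, Soxhlet-extract with acetone for 72 hours, and dry. Percent grafting is the extracted dry mass minus the starting dry mass, divided by the starting dry mass, times 100. I will accept it if repeat extraction leaves the weight unchanged and the 1735 cm⁻¹ ester band exceeds that of the mercerized stock.

A good batch might nearly double in mass. If ours falls well short, I will check temperature, persulfate, time and liquid-to-fiber ratio before considering nitrogen. Economizing on iron may lower the yield.

Finally, I will divide the mass required by the product mass per soaked batch, and order 24 mmol of monomer for each batch. The schedule gets an extra day for swelling.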